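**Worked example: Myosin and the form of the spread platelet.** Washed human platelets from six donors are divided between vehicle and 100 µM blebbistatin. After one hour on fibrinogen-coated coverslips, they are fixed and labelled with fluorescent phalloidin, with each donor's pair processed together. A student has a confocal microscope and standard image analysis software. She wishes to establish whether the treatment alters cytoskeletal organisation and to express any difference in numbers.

The choice of measurement depends on the depth of inhibition. At a few micromolar blebbistatin, platelets lose much of their pulling force while keeping their usual appearance, and detecting the change in fixed cells calls for super-resolution measurements of molecular packing. Shape and alignment begin to respond at concentrations above roughly 15 to 20 µM. The student's 100 µM lies far beyond that range and inhibits myosin almost completely, so conventional confocal morphology is sufficient.

She first codes the slides to conceal the treatment. She then focuses on the adherent surface and records some 20 to 50 non-overlapping cells from each condition for every donor. Acquisition settings are held constant and chosen to avoid saturation.

Next, she outlines each platelet using a single segmentation procedure and obtains its area, A, and perimeter, P. Circularity is 4πA/P², which equals one for a circle and decreases as the margin becomes irregular. Because perimeter estimates depend on sampling, all images must share the same pixel size.

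She then quantifies the actin pattern. An orientation tool gives the local fibre angle, θ, throughout each cell. A convenient alignment score is the square root of the sum of the squared means of cos 2θ and sin 2θ. It approaches one for parallel fibres and zero for randomly directed ones. She also counts the compact bright spots known as actin nodules, applying the same criteria to every image.

Finally, she averages each measure by donor and condition and compares the six pairs. Strong inhibition is expected to lower circularity and alignment and to increase the number of nodules. Spread area may well stay the same, even at this concentration, and that does not indicate a failed treatment. These measurements answer her question about organisation, although a value for force itself would require a mechanical assay such as a micropost array.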